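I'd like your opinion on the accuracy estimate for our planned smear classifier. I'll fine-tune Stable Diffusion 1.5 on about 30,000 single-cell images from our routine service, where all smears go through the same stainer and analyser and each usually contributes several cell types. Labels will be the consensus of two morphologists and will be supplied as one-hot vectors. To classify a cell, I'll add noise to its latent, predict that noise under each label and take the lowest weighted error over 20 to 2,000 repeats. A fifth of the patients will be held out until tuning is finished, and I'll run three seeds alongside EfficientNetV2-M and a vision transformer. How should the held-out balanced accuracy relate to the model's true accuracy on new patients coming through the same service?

Stable Diffusion was developed on general internet images, and its autoencoder assumes that some fine detail can be discarded. Blood cells may violate that assumption, since granules and chromatin texture help define their type. Any resulting loss would lower accuracy equally in held-out and future patients, however, so it would not bias the estimate. The same applies to randomness in the noise draws, provided that testing and service use share the same stopping rule.

Held-out evaluation itself assumes that test cases are independent of training and resemble future cases. Imaging artefacts could undermine this if they predicted the labels in the collected data but ceased to do so in use. That would require something like classes gathered on different instruments or in separate staining batches. Here, one stainer and analyser serve every class, and most smears contribute several cell types, so slide appearance is a weak guide to the label. Splitting by patient prevents any benefit from memorising individual smears, while any stable cue from the analyser would persist in the same service.

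The remaining concern is precision. The test set should contain roughly 6,000 cells, but balanced accuracy weights rare classes equally, and those may come from few patients. This widens the uncertainty without systematically inflating the result.

The held-out balanced accuracy should therefore be an approximately unbiased estimate for new patients in this service, measured against the morphologists' consensus on similarly selected cells. An interval obtained by resampling patients will describe its uncertainty. The estimate does not extend to other laboratories or equipment.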